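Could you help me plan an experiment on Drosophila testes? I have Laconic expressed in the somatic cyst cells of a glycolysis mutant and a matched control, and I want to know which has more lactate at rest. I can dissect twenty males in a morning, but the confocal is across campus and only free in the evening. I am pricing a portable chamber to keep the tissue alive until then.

Before buying the chamber, try fixing the tissue. Hours in culture could change the metabolism you want to measure, whereas Laconic can retain relative differences through brief cold fixation. The evidence is limited to adult mushroom bodies, so testes need their own validation.

Start by bathing fresh testes in either 40 mM lactate or PBS alone. Transfer them to ice-cold 4% paraformaldehyde for 30 minutes, rinse, mount in one medium, and keep them cold and dark until evening. Excite near 458 nm, collect both emissions, unmix the background and calculate YFP/CFP in the cyst cells.

Lactate should lower the ratio. Use the size of that drop and the variation between males to choose your sample size. If there is no drop, a negative genotype result would tell you nothing, and you should dissect beside the microscope and image live.

If it works, dissect both genotypes in PBS with equally brief delays and process them the same way. Compare one value per male. A higher mutant ratio indicates less lactate, though it gives neither a concentration nor a production rate.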